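Anyone fitting X-ray data from muscle would naturally look for peaks where fresh tissue puts them. After embedding in Technovit 9100, that search can fail twice: filament peaks move as their lattice shrinks, and collagen peaks vanish for reasons still unknown. A single preparation can distort different signals in different ways.

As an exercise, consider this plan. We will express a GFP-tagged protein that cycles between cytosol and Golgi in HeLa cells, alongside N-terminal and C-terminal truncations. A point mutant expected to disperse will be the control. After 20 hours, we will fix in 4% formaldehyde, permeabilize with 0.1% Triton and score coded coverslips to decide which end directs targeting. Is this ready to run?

The solution begins by noticing that nothing untreated is ever observed. Whatever the chemistry removes or displaces will therefore pass for biology. Fixation and Triton correspond to embedding, and Golgi contrast to the peaks, though no common mechanism is implied.

A truncation can lose most of its targeting and still show a crisp Golgi, probably because the surrounding soluble protein is extracted. This can happen even when the control disperses as expected. Another truncation can lose genuine Golgi signal during processing. The plan could thus pick the wrong end.

Experience varies between labs, so add a live comparison for every construct. Keep expression near endogenous levels. Apply 1 µM BODIPY TR ceramide–BSA for 30 minutes at 37°C, wash, chase for 30 minutes, and image without saturation. Start the Golgi mask at the marker's mean plus five standard deviations. Calculate the background-subtracted percentage of cellular GFP inside it for 20–30 cells each, and compare with wild type before calling either end necessary or dispensable.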